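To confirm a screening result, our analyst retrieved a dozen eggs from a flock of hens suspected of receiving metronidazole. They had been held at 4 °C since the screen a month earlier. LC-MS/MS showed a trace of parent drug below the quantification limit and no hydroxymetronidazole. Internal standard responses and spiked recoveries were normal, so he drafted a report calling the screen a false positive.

Trusting a negative because the controls passed is customary, but these controls cannot see losses before extraction. A month's refrigeration can remove over half the metronidazole and roughly three quarters of its metabolite, so the screen may have been right.

He should report the storage conditions and call the confirmation inconclusive. For a retest, he should multiply the suspected original levels by 0.40 and 0.25 respectively, as rough planning figures, and choose a method and calibration reaching below both. Future eggs should be homogenised and frozen in aliquots at −20 °C on receipt.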